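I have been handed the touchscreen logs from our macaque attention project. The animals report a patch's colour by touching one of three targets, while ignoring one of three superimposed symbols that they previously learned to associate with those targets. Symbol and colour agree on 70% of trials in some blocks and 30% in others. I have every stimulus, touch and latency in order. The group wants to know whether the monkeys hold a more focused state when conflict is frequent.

My first thought is to adjust for the preceding trial, but a symbol's last appearance is often further back. Seeing it again may retrieve the touch made then. That touch should be right for about 70% of congruent and 15% of incongruent trials in the easier blocks, against 30% and 35% in the harder ones. The gaps differ by 0.6, so retrieval alone could give me an interaction of 0.6 times whatever time a match saves.

I therefore need the unfiltered logs. Within each animal and block, I will trace every symbol to its latest appearance and code `match` as +0.5 if that touch is required now, or −0.5 otherwise. Then I will drop first appearances and trials with a current, preceding or last-appearance error.

I will fit a multilevel latency model with `cong * block_type`, add `match` on the same rows, and compare the interaction estimates and intervals. If the interaction goes, one remembered episode is enough. If it stays, I still cannot separate control from learned symbol-response contingencies. The human evidence is mixed and may not carry over to monkeys, so I must test it here.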